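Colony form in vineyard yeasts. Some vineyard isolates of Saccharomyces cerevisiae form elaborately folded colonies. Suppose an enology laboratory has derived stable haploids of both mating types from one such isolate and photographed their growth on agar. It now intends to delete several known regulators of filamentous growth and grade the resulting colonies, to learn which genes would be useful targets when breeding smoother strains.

A difference between knockout and parent includes every interaction between the deletion and that parent's other mutations. A normal-looking control can therefore conceal much of the cause.

The laboratory lineage Σ1278b illustrates this. MLY40α has a nonsense allele of RIM15, 1216G>T, absent from its supposedly congenic partner MLY41a. The allele scarcely affects wrinkling alone, yet it turns the faint effects of tpk2Δ and mga1Δ into substantial losses of structure. Separately, MATα colonies of that lineage are a little less elaborate.

Before deleting anything, sequence RIM15, inspect genome data for stops and frameshifts, and choose an intact parent. Match controls for lineage, ploidy and mating type. If the two mating types disagree, cross the RIM15⁺ knockout to a differently marked rim15Δ strain. Grow several segregants of all four genotypes together on yeast extract and peptone agar with 0.5% glucose, and grade them blind on day six. Within a mating type, a double-mutant loss exceeding both single losses combined suggests synergy.

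The evidence is qualitative, and vineyard strains need not share this defect. Check any suspected case by restoring RIM15.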